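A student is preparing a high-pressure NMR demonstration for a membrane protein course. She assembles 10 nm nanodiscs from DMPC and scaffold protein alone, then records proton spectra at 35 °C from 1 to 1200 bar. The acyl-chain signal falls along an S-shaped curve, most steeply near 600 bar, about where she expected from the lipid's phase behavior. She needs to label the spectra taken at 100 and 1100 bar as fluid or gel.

The ordinary reading is correct here. A correction is needed when a protein sits within the bilayer, where it disorders neighboring chains and can postpone gelation by around 600 bar. These discs contain only lipid and the scaffold around their rim, so the pure lipid is a reasonable guide.

With melting near 25 °C and a slope of about 60 bar/°C, the expected midpoint is 60 × (35 − 25) = 600 bar, matching her curve. She should label the 100 bar spectrum mostly fluid and the 1100 bar spectrum mostly gel.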